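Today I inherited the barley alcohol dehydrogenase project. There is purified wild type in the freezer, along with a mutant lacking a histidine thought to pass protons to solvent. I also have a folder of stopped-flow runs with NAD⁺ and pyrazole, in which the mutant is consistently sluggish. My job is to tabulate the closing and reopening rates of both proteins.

What do these runs actually time? Cofactor binds, the cleft shuts, pyrazole binds, and then a proton leaves as the adduct forms. Without that histidine, the final event might be the bottleneck. It happens within the complex, so flooding the cell with pyrazole would achieve nothing. Refitting won't settle it either, since a slow step on either side of pyrazole binding could describe these curves.

I need other ways to capture the closed form. I'll check that trifluoroethanol (no adduct) and caprate (already an anion) bind, then vary each against NAD⁺ with both proteins, repeating pyrazole alongside. I'll watch tryptophan emission near 330 nm with excitation at 295 nm.

If capture follows closure, one pair of closure constants per protein has to serve all three ligands. A slowdown peculiar to pyrazole would therefore point to its chemistry.

My table will come from a global numerical fit of the quickest ligand's curves, allowing each species its own brightness. I'll mark the entries as estimates, since capture may still be partly limiting.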